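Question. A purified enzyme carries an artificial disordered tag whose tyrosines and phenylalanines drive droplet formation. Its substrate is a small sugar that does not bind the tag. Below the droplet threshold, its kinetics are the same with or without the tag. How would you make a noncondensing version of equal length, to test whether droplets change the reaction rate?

Model answer. A control made by sweeping alteration can remove more than intended, inflating the importance of its target. Shuffling a simulated neural network's connections, for example, erases learned wiring but probably also destabilises activity, so the wiring gets too much credit. Likewise, stripping TDP43's disordered segments of aromatics removes tryptophans that support splicing, although changing phenylalanines alone would stop condensation.

Such confusion requires the altered part to have a second job in the measured activity. This tag has none, since it neither binds substrate nor affects the soluble enzyme's kinetics. I would therefore replace all its aromatics with serine, confirm that droplets disappear, and compare initial rates at equal enzyme concentrations.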